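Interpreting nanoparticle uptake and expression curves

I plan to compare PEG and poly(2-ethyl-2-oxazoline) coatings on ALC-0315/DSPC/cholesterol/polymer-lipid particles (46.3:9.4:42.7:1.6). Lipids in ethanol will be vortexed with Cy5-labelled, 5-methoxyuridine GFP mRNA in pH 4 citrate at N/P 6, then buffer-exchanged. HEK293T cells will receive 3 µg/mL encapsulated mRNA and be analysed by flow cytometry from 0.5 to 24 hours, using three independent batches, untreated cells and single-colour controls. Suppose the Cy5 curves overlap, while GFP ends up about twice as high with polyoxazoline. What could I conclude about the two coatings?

Cy5 and GFP report different stages of delivery. Cy5 travels with the mRNA, so it counts material associated with the cell, whether on the surface, trapped in endosomes or free in the cytosol. GFP appears only after intact mRNA reaches the cytosol and is translated. Usually only a small fraction of internalised mRNA escapes from endosomes, so that fraction can double with no visible change in total Cy5. GFP is also stable, and its final level reflects production accumulated over most of the experiment.

The label deserves a thought, because Cy5 on mRNA can reduce translation. Both formulations carry the same mRNA at the same encapsulated dose, however, so that penalty is shared and would not create a twofold difference. Cy5 and GFP are also well separated spectrally, and your single-colour controls cover any spillover.

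If the pattern holds across your three batches, you can conclude that the polyoxazoline particles deliver about as much mRNA to the cells as the PEG particles, at a similar rate, but yield about twice as much protein from it. Overlap across the time course is particularly useful, since it argues against an early uptake advantage that a single 24-hour measurement would miss. The benefit therefore most likely arises after uptake.

More efficient endosomal escape is a reasonable explanation, for example if the polyoxazoline lipid sheds more readily or hinders membrane fusion less. The curves do not identify that step, as different trafficking or better preservation of intact mRNA could give the same pattern. A galectin recruitment assay for endosomal disruption would be a suitable next experiment if you want the mechanism.

For now, you can report that replacing PEG with polyoxazoline in this formulation roughly doubles functional mRNA delivery in HEK293T cells without a detectable increase in uptake.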